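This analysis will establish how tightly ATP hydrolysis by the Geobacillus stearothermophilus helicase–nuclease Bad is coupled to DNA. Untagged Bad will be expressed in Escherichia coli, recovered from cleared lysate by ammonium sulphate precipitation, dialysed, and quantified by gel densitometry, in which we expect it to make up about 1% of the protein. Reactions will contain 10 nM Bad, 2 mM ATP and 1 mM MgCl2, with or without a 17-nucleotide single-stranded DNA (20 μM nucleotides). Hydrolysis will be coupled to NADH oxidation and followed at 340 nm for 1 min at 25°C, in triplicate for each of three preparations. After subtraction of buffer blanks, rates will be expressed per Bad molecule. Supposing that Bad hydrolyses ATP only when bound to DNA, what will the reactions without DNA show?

I first need to consider what enters the cuvette along with Bad. Ammonium sulphate precipitation is a crude fractionation, and dialysis removes only small molecules, so 99% of the protein will be from E. coli. That is likely to include chaperones, other ATPases and phosphatases. The coupling enzymes report ADP from any source, while NADH can also be oxidised directly by host enzymes and membrane fragments. A buffer blank corrects for none of this.

Would it be enough to matter? At 10 nM, Bad contributes roughly 1 µg/mL, bringing about 0.1 mg/mL of host protein. If I assume a rough crude-extract activity of 10–100 nmol/min/mg, I get 1–10 µM ATP per minute, or an absorbance fall of 0.006–0.06 per minute. Divided by the Bad concentration, that looks like roughly 2–17 ATP per second per molecule, even if Bad is idle.

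I also expect some host DNA to survive precipitation and stay inside the dialysis tubing. It could activate Bad, so omitting the oligonucleotide does not ensure a DNA-free reaction, although I can't size this contribution without measuring it. Residual sulphate, low free magnesium, adsorption to surfaces and assaying a thermophilic enzyme at 25°C could lower Bad's activity, but would not create hydrolysis.

I therefore expect the reactions without added DNA to show an appreciable apparent ATPase rate, mostly from host enzymes, and all three preparations could agree on it. The stimulation by DNA would be understated, making a strictly coupled enzyme look leaky. I would purify Bad further, for example by heparin and ion-exchange chromatography, and check A260/A280 for nucleic acid. An identically prepared ATPase-dead mutant would measure the remaining host background, and omitting ATP would reveal direct NADH oxidation.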